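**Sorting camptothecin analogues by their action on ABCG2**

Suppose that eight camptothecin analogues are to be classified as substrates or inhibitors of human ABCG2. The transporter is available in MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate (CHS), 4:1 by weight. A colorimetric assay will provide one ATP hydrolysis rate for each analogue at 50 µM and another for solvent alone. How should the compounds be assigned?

The customary rule assigns increases to substrates and decreases to inhibitors, but in these discs it misassigns topotecan. At 50 µM, this transported drug depresses hydrolysis, although it stimulates the same protein in liposomes. It may slow the transporter's closure, or it may replace CHS that was stimulating more strongly. Neither explanation is established, nor is the extent to which other compounds share the effect.

Any analogue that depresses the rate therefore needs two further measurements. For a workable system, prepare liposomes of 4:1 brain polar lipid to cholesterol at 100:1 lipid to protein, both by weight.

First, measure hydrolysis with and without 50 µM analogue at 37 °C in 2 mM ATP and 10 mM MgCl₂. Judge the change against the liposomes' own baseline, since even stimulated liposomes can be slower than drug-treated discs.

Second, measure uptake of the analogue itself with and without ATP, using estrone-3-sulfate as a positive control. Absent uptake alone cannot exclude transport, and each analogue's assay requires validation. Where uptake depends on ATP, assign the analogue as a substrate.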